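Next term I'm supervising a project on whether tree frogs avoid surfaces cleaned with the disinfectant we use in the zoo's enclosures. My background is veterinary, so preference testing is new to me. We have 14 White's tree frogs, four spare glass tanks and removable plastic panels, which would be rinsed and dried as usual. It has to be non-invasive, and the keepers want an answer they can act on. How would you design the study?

I'd give each frog a choice between disinfected and water-washed panels.

1. Line half of each tank, including walls, with panels disinfected, rinsed and dried as usual, and half with controls. Match hides, water and misting.
2. Test frogs singly, with one acclimation night and two 24-hour tests, swapping sides with freshly prepared panels. Four batches take 12 days. Keep the full duration, since avoidance can take hours to show and a one-hour test could falsely reassure the keepers.
3. Film throughout, using infrared at night, and score position every five minutes (15 if time is tight), blind to treatment. Stop if you see reddening or persistent wiping.
4. Calculate one percentage per frog for time on treated panels, and compare the mean with 50% using a 95% confidence interval.

Agree an action threshold beforehand, say below 40%. An interval wholly above that argues against meaningful avoidance over the period filmed, though it doesn't prove safety. Clear avoidance means rinsing longer and retesting, while a borderline result calls for more nights.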